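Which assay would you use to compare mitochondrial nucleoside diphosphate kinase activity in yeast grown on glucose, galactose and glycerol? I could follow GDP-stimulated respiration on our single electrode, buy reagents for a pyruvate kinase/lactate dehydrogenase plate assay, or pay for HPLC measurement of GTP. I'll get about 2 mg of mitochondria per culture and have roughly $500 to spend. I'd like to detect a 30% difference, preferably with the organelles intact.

I'd use the pyruvate kinase/lactate dehydrogenase plate assay. It needs only micrograms per well and should roughly fit your budget. Carbon source changes respiratory capacity, which would confound the electrode comparison.

- Use dTDP as the acceptor, because pyruvate kinase readily uses GDP. Start with 0.5 mM dTDP, 2 mM ATP, 1 mM phosphoenolpyruvate, 0.3 mM NADH and 5 U/mL of each coupling enzyme, reading at 340 nm.
- Keep fresh organelles intact in 0.6 M sorbitol, 20 mM HEPES, 50 mM KCl, 10 mM phosphate and 5 mM magnesium chloride, pH 7.4.
- Add antimycin A and oligomycin, about 2 µg/mL each, since yeast mitochondria oxidize external NADH and hydrolyze ATP.
- Check linearity over 1 to 10 µg protein, with blanks lacking dTDP or mitochondria. Parallel wells with 0.1% Triton X-100 give total activity.
- Grow six independent cultures per carbon source, assayed in triplicate. That should detect 30% if variation between cultures is around 15%.

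Most of this kinase is cytosolic, so wash the preps identically and check glucose-6-phosphate dehydrogenase for contamination. Report activity per milligram of protein, since glucose represses citrate synthase, and include all three carbon sources in each isolation batch.

HPLC is the fallback if the blanks swamp the signal. Use the electrode afterwards to ask whether a difference affects respiration.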